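Can waiting longer make an effect harder to see? I've been reading about natural killer cells in mixed blood cultures. Low oxygen reduces their release of killing granules at three days, yet by a week it matches controls. Their interferon deficit even reverses, probably because dividing control cells lose output. What I take from this is that a late comparison needn't preserve the size, or even the sign, of an early one.

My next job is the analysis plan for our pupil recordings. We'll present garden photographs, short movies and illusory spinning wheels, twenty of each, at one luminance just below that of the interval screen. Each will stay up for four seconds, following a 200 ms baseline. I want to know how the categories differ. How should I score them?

I too must decide when to read a response that can undo itself. My equivalent of day three comes remarkably soon: pupil traces can split at 350–500 ms, and constriction to illusions starts wearing off around one second. If I skipped two seconds as light reflex, I'd be harvesting at day seven, and might report only dilation to the wheels.

So my primary score will run from onset to offset. Since four seconds will dilute a dip, I'll also specify means before and after two seconds, plus a slope at about 400–650 ms, with the timing checked on our display. Perception may explain only part of any dip. I'll therefore make wheels that don't seem to spin, matching colour, luminance, shapes and, if possible, contrast, and compare their slopes with the illusions' in each viewer.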